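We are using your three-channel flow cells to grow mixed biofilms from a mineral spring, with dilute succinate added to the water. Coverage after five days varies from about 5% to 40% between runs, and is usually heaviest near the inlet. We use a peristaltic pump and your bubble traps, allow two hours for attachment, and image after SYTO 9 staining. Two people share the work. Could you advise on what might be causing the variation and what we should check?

The likeliest cause is variation in the number of cells attaching, compounded by depletion along the channel. Heavier inlet growth is expected when upstream cells get first use of dilute succinate and oxygen, so imaging different positions can itself produce large differences.

First, image fixed positions near the inlet, middle and outlet after attachment and again on day five, using a spare channel for the early stain. If runs already differ at two hours, standardise the inoculum's cell count, storage time and volume, fill the whole channel, and keep the flow stopped with the coverslip down.

If they diverge later, check the feed. Growth in reservoirs, tubing or bubble traps consumes succinate and sheds cells into the inlet. Use sterile lines each run and add sterile succinate just upstream, or filter the feed. Measure each channel's flow by weighing effluent, replace worn pump tubing, and hold temperature steady. Doubling the flow in one channel should flatten the gradient if depletion is responsible. Bare streaks suggest bubbles, so let the spring water degas at room temperature beforehand.

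To test for operator effects, have both people run channels from one inoculum on the same day, then analyse each other's images with fixed staining, acquisition and threshold settings. If spring samples still vary, use aliquots of one frozen inoculum and compare treatments within runs.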